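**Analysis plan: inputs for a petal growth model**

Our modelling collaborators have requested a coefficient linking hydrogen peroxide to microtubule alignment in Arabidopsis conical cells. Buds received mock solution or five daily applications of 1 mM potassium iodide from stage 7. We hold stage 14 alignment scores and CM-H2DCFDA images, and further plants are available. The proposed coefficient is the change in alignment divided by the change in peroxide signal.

That quotient credits the whole effect to H2O2, but prolonged KI treatment can also raise petal superoxide. Because the evidence is image-based and inconsistent across laboratories, we will measure both signals before fitting anything.

**Measurements.** We will repeat the treatments, adding a 5 mM n-propyl gallate group to confirm that the superoxide signal can be lowered. Sibling stage 14 petals will receive either 40 µM dihydroethidium (DHE) or 10 µM CM-H2DCFDA for 30 minutes, with three washes after the latter. Gain will be set on KI petals for DHE and on mock for CM-H2DCFDA, checked across groups and fixed.

**Calculation.** For each dye, we will divide background-subtracted treated intensity by its mock equivalent in the central adaxial blade. We expect KI ratios above one for DHE and below one for CM-H2DCFDA.

**Decision.** If both signals move, we will withhold the peroxide coefficient, since this contrast cannot separate their contributions. The modellers will instead receive the overall KI effect on alignment and both ratios, labelled as relative indicators that do not establish cause.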